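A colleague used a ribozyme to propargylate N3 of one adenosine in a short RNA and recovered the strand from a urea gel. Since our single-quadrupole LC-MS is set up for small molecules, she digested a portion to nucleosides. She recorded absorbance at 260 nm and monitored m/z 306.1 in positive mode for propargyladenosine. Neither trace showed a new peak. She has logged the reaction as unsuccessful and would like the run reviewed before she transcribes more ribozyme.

This run could have missed a fully modified sample. An N3 alkyl group makes C2 electrophilic, and water opens the ring to a formamide. With propargyl, the formyl group is also lost, apparently almost completely, by the end of denaturing gel purification. The resulting aminoimidazole nucleoside appears at m/z 296.13, which she never monitored. It also seems to absorb weakly at 260 nm and can co-elute with guanosine, so the UV trace is no independent evidence of failure.

She should keep the batch and do the following.

1. Reinject the digest with a channel at m/z 296.1. This is the change that matters most. Add 324.1 for the formamide and keep 306.1 for the intact adduct. These forms lie 28, 56 and 38 Da above adenosine, respectively.
2. Run a digest of unmodified RNA alongside it. The product peak should be absent from this control. In the UV trace, a smaller adenosine peak may be the only sign of modification.
3. Arrange intact-mass measurements of a fresh crude aliquot, the purified strand and the control. Expect +38.02 Da directly after the reaction and +28.03 Da after the gel. That 10 Da drop points to ring opening with deformylation.
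4. Treat a little undigested product with biotin azide under copper-catalysed click conditions and look for a gel shift. The deformylated product retains a reactive alkyne.
5. If a peak at 306.1 does turn up in purified material, compare its retention time with standards of the stable N1, N6 and 2′-O isomers before assigning it to N3.

The pathway is inferred from masses, atomic substitutions and click reactivity in short RNAs, and neither its rate nor the responsible purification step is known. She should keep all three channels whenever she changes the workup.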